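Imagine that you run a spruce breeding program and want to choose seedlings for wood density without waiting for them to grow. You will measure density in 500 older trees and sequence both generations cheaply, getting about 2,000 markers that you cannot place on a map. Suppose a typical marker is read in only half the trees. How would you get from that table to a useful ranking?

Many of you would try a gap-filling program, hide some known calls, and see how well it recovers them. On seeing an R² close to zero, you would retreat to marker averages. But that test asks whether individual genotypes are right, and your job is to rank trees.

In wheat, barley and maize, imputing from other markers improves prediction most when much is missing, exactly where recovery looks worst. For tropical maize yield, accuracy can rise by about 30% with a median R² near zero. We cannot assume that for spruce, but it gives us good reason to check.

So begin by keeping every marker with up to about 70% missing. Put the density records away, because imputation must not see them. Fill each gap temporarily with its marker's average.

Now take the marker with the fewest gaps. Fit a random forest regression, with 100 decision trees, that predicts its observed calls from all the other markers. Write the forest's average prediction into each gap, and resist rounding it. Move to the next most complete marker, and continue through the table.

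After each pass, add up the squared changes and divide by the sum of the squared new values. The first time that ratio climbs, stop and keep the table from the pass before. Otherwise, stop at ten. Expect hours to days of processor time. If you cannot afford that, expectation maximization is far faster and, in cereals, usually predicts about as well.

Then comes the test that matters. Bring back density and cross-validate ridge regression on both the imputed table and the average-filled one, using identical folds. Repeat with fresh splits, measuring accuracy within the groups where you will actually select. When imputation wins by more than the variation between repeats, rank your seedlings with it, whatever the hidden calls said.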